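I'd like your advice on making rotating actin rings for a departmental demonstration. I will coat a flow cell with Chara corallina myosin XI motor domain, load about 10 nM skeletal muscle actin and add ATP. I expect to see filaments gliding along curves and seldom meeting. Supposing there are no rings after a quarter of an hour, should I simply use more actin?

Yes, use more. Extra actin becomes a problem on crowded surfaces, at several times 15 filaments/µm², where streams take over and rings come late and in small numbers. At 10 nM your filaments will hardly encounter each other, and they must interact to build rings.

Prepare a fresh cell with 2.4 µM filamentous actin, including a trace of labelled filaments, aiming for roughly 15 filaments/µm². Allow binding without ATP, rinse in ATP-free buffer, and then supply ATP. Start it about 10 minutes before you want to show stable rings.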